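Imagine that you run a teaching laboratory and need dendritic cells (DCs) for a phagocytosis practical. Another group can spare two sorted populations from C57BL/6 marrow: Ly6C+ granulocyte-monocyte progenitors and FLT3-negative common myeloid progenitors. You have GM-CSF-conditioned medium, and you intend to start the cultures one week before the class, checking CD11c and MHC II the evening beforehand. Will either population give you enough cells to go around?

That evening's check would probably persuade you that both populations were useless, and you would be discarding them well before their best. The familiar one-week recipe suits monocyte-dendritic cell progenitors, whose DCs peak within that time. In this strain and medium, granulocyte-monocyte progenitors reach their DC peak after the second week, and both of the populations you have been offered are similarly slow. Sharing a growth factor and a final cell type does not give progenitors a shared timetable.

Could you rescue the class by plating twice as many? The delay persists at double input. Could you start a couple of days sooner? You would still fall short of the peak.

So count backward about three weeks from the practical. We can't name the exact best day, but day 21 serves well. Every three to four days, exchange half the liquid for fresh GM-CSF medium, and keep going when the first week shows few DCs. Count live CD11c+ MHC II-high cells at the end. Ask your neighbours for their cells twenty-one days before the students arrive.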